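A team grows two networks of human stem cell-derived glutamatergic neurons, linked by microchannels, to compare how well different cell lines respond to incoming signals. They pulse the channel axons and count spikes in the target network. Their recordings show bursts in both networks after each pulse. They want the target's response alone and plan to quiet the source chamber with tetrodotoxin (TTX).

Paired bursts arise because stimulated axons conduct both ways, recruiting the source network too.

**1. Why is TTX risky?**

It can erase most target responses despite counterflow, probably by reaching the stimulated axons. Spontaneous target firing may still look normal.

**2. What should replace it?**

Add CPP and CNQX, 50 µM each, to the source, keeping the target's fluid 2 mm higher. They block excitatory synapses and spare conduction.

**3. What shows success?**

Source responses vanish while target responses persist. Verify both against baseline, because the limited evidence comes from mouse cultures.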